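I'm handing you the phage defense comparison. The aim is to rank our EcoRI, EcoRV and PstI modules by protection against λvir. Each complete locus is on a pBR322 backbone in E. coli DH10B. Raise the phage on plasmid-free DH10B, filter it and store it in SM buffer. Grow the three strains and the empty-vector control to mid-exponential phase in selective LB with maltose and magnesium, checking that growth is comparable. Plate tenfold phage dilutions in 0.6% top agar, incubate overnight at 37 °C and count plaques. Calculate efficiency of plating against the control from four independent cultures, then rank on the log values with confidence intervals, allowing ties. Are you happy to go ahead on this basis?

The first question is whether the assay has enough range for three potentially strong defenses. Lambda carries five EcoRI sites and roughly twenty to thirty each for EcoRV and PstI, so plating could fall by several orders of magnitude. An ordinary lysate of roughly 10^10 plaque-forming units per millilitre, plated at 0.1 mL, still gives about a hundred plaques at an efficiency of 10^-7. The tenfold series should therefore cover the likely values.

At the strongest inputs, phage could outnumber the roughly 10^8 cells in the lawn and kill them without forming discrete plaques. However, efficiencies down to about 10^-6 can be counted at around one phage per ten cells or fewer. Anything more extreme would show itself as lawn thinning or counts that fail to follow dilution, and modules that cannot be separated can already be tied.

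Methylation could mislead if the stock were already protected, but plasmid-free DH10B supplies none of the three matching methyltransferases. Phage that escape restriction become modified and then spread normally, so each plaque records an initial escape, which is the quantity wanted. The host also lacks EcoKI restriction, and its recA defect should not prevent plaque formation by lambda with its own recombination functions intact. The virulent phage avoids losses through lysogeny.

Differences in adsorption or lawn growth are limited by the common host, maltose, magnesium and the growth check. Plasmid loss could supply some sensitive cells, but selection up to plating should keep them too rare to support plaques. Unequal site numbers and native expression levels are part of each module's protection against this phage, so they do not confound the stated comparison.

None of these risks appears large enough to warrant a change. Go ahead as planned, with good confidence that the ranking will describe protection against λvir in this host and backbone.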